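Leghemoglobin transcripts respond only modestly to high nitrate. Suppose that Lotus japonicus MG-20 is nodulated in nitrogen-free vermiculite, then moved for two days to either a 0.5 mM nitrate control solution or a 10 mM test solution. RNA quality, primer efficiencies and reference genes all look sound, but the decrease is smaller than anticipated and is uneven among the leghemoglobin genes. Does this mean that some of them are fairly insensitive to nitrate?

Repeat the experiment with a control that receives no nitrate, and count 0.5 mM among the treatments. That concentration allows nodulation, yet in these plants two days of it can reduce leghemoglobin transcripts by about a third to two-thirds, varying by gene. Your present ratio captures only the further drop, and no reanalysis of those two groups can recover the first part.

Grow the plants on nitrogen-free B&D for four weeks after inoculation. Apply 0, 0.5, 5 or 10 mM KNO₃ for two days, with 10 mM KCl as a salt control, and harvest on one day. Assay the genes individually, normalize to the geometric mean of two stable references, and divide by the 0 mM value.

A gene that drops at 0.5 mM and changes little thereafter is sensitive to nitrate, even though the original comparison would suggest otherwise. Label the existing results as low versus high nitrate, and call a gene insensitive only if it stays close to its nitrate-free level across the doses.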